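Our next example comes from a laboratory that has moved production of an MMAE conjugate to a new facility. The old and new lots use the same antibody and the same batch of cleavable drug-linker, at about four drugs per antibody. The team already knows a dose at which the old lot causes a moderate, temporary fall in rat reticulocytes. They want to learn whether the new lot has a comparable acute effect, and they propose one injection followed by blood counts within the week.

Counts like these fall because conjugate is taken up, MMAE is released, and dividing marrow precursors stop supplying new cells. Reticulocytes mature quickly, so an interruption shows in the blood within days. The size of that early drop appears to depend largely on hydrophobicity and nonspecific uptake.

Now, when would a week be too short? Suppose you were comparing equally hydrophobic linkers, only one of which neutrophil proteases could cut. Injury from that cleavage seems to be cumulative, although the evidence is limited. You would give four weekly doses and judge the outcome on days 22 to 29, because an early tie could conceal a real difference.

But look at what went into these lots. They contain the very same linker, so there is no contrast in cleavage chemistry waiting to emerge. The team is asking about an acute effect that it already knows how to detect. The ordinary screen is right, and here is how you run it.

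First, confirm concentration, drug loading and aggregate content for both lots. Second, decide how large a difference would matter, and use the variability of your earlier counts to choose the group size. Third, randomize rats to vehicle, the old lot or the new lot, and run all three groups together. Fourth, give one intravenous injection at the established dose. You want moderate suppression, since two emptied marrows would look alike whatever their treatment. Fifth, measure reticulocytes and neutrophils on days 5 and 7. Finally, verify that the old lot lowered counts relative to vehicle, and estimate the difference between lots with a confidence interval.

If that interval lies inside your chosen margin, report comparable acute effects. If the new lot looks clearly worse, examine its nonspecific binding and clearance. You have no reason to extend this experiment to a month.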